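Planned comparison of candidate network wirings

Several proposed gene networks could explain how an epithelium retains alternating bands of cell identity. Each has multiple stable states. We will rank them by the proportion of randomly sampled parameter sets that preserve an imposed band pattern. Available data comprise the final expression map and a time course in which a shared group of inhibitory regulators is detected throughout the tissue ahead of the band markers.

For each wiring and each parameter set, we will isolate the early regulators, set their derivatives to zero with later inputs off, and solve by root finding. These levels will initialize every cell except those where a band marker represses them. Truly absent species will stay at zero. Zeroing the early regulators too would create a spurious interval without inhibition, tipping cells into wrong identities and discarding workable parameters. The loss may be severalfold, but evidence across models is thin, so we will report both starts on matched samples for every wiring.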